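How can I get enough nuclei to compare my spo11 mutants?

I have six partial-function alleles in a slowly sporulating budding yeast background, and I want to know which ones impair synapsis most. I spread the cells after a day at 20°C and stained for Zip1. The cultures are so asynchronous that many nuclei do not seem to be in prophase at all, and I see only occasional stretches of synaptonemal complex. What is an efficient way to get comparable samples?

Best answer: The usual first move is to delete NDT80 and let nuclei pile up. However, prolonged arrest can turn a barely synapsing mutant into one with some complex in nearly every nucleus, probably through continued break formation. Other alleles scarcely respond, so even identical treatment can misorder your six.

Leave NDT80 intact and add a Red1 stain to identify prophase nuclei. Run a time course for each strain at 20°C, harvest when Red1 and synapsis peak, and report the share of at least 100 Red1-positive nuclei showing two or more Zip1 lines. If they are sparse, search more slides.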